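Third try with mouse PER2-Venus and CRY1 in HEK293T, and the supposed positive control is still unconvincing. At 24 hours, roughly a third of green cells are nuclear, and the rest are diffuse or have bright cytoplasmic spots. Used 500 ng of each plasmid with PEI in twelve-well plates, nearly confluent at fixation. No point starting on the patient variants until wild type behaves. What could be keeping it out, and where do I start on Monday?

My best bet is too much PER2 for the available CRY1, with the bright spots being overexpression aggregates. PER2 shuttles, and CRY1 helps retain it in the nucleus.

- On Monday, try 50, 100 and 200 ng PER2-Venus, each with and without 400 ng CRY1, topped up to 1 µg with empty vector.
- Stain for CRY1 or its tag. If only the nuclear cells have it, co-delivery is the problem, so premix the DNAs before adding PEI. If it's barely detectable, blot for it and sequence the plasmid.
- Seed on polylysine for 60–70% confluence at fixation, since crowded cells are hard to score. Fix at 24 and 48 hours.

If dim, CRY1-positive cells remain cytoplasmic, sequence PER2, particularly its C-terminal CRY-binding region, then try moving Venus or using flatter U2OS cells.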